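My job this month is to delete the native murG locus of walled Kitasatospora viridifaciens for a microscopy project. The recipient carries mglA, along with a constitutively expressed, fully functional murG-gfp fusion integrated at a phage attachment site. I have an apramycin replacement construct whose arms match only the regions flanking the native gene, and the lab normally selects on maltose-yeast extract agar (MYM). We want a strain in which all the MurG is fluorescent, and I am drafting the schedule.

I should select on MYM and follow our ordinary replacement procedure. Recovery becomes a concern when a deletion removes the cell's only MurG and leaves it dependent on MglA. Such mutants can be missed on MYM even though they later thrive there, and they call for selection on high-sucrose L-phase medium. My recipient makes working MurG from the integrated fusion before, during and after the second crossover, so it never faces that change. Sucrose would only add osmotic stress and wall-deficient cells to a project that needs normal hyphae.

1. I will check that the recipient is fluorescent and still carries the fusion, so that I know I have thawed the right stock.
2. I will conjugate the construct on our standard mating agar at 30°C. At roughly 20 hours I will overlay with apramycin at 50 µg/mL and with nalidixic acid against the donor. A mating without donor will show whether the selection is clean.
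3. After about a week, I will streak exconjugants on selective MYM. I will then passage them and look for colonies that keep apramycin resistance but lose the backbone marker.
4. I will confirm both replacement junctions by PCR and test sensitively for the intact native locus, since these hyphae contain many chromosomes. One primer must lie in the native flanking DNA, because a pair inside murG would also amplify the fusion.
5. I will purify several independent clones through spores and confirm that the fusion is still present.
6. I will grow them beside the parent on MYM for about seven days, compare hyphae and sporulation, and freeze stocks before imaging.

If I get only single crossovers, I will screen more colonies and examine the homology arms and any effect of the cassette on neighbouring genes, as I would for any routine knockout.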